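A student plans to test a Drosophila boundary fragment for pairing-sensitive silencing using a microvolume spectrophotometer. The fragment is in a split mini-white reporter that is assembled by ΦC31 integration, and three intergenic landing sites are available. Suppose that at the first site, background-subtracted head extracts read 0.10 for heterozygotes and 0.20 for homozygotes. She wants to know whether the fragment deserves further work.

**1. What else must she measure before interpreting these readings?**

She needs heterozygotes and homozygotes of the empty reporter at that same site. Her doubling looks like ordinary copy number, but at some landing sites this reporter, with no fragment attached, gives several times to roughly ten times more eye pigment in homozygotes. Against such a baseline, a doubling is a substantial shortfall.

She should collect all four genotypes, matched for age and sex. Extracts of 30 to 50 heads from five-day-old adults work. She should keep head number and extraction volume constant, prepare replicates and subtract background. If the control consistently rises by clearly more than twofold, doubling is the wrong expectation there.

**2. If the empty reporter reads 0.12 in heterozygotes and 0.72 in homozygotes, how does the fragment score?**

She calculates heterozygote/homozygote for each line, then divides the test ratio by the control ratio:

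Score = (0.10/0.20) ÷ (0.12/0.72) = 3.

The control's sixfold rise predicts 0.60 for her homozygotes, and they have a third of that. Scores near 1 indicate little or no pairing-sensitive silencing, and higher ones are read as such silencing. This score shows that the fragment reduces pigment by a larger factor in homozygotes. It does not prove that pairing is responsible, particularly as her homozygotes are still darker, because a nonlinear relation between expression and pigment could let ordinary repression score above 1.

**3. What should she report, and how should she handle the other sites?**

She should give all four pigment values with the score, since a shift in heterozygotes also changes it. Each further site needs its own empty reporter, because the rise with two copies differs among sites. An element can also score high at one location and near 1 at another. On these supposed readings, she should keep the fragment and build test and control lines at the remaining two sites.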